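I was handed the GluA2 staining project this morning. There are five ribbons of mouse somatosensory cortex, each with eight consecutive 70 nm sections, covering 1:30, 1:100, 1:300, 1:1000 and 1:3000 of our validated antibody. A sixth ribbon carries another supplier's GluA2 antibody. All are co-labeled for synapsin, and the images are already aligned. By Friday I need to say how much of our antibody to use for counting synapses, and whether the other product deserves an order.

I should set the dilution by how many synapses I detect per cubic micrometer, and compare the products by the share of their puncta that lie at synapses.

My instinct was to look for a peak in that share, assuming background would swamp the weak stains. But with normalized, size-filtered detection, puncta on and off synapses vanish at similar rates. The 1:3000 ribbon could look as specific as the 1:30 ribbon while yielding two to eight times fewer synapses.

First I'll turn each channel into foreground probabilities using its own image statistics: p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution. I'll multiply these over 0.2 × 0.2 µm and require signal in two consecutive sections. My target is abundant and my alignment is done, so I have no reason to settle for one section.

Synapsin sits across the cleft from GluA2, so I'll combine their probabilities in the 0.6 µm adjacency window, rather than the 0.2 µm colocalization window. I'll try a cutoff of 0.9, inspect a small patch, and then freeze it.

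Each ribbon gives me density, which is synapses divided by volume, and fraction, which is synapses divided by GluA2 puncta. I'll dilute only as far as density holds, unless going further buys a substantial rise in fraction. Between suppliers, the higher fraction wins and density settles a tie.

Before reporting, I'll look for densities far above 1 per µm³, which suggest nonspecific binding. Very uneven punctum volumes would suggest clumps, and fractions above one would mean split puncta.

The evidence for a level fraction is thin, so I'll plot mine and repeat any small hump before believing it. I also need to remember that some GluA2 really is extrasynaptic, and that a good fraction cannot rule out cross-reactivity.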